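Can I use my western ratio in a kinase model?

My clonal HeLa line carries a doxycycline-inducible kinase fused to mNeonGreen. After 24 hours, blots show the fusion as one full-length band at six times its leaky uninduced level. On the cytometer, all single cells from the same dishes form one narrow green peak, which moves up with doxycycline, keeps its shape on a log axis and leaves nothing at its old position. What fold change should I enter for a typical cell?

Enter sixfold, with the uncertainty from your biological replicates.

A western ratio misleads when the protein builds up in only some cells. The lysate then averages strong responders with unchanged neighbors and may describe neither. This can happen even when a separate GFP reporter looks uniform, since two proteins under the same control can be made or degraded differently. In that situation you would need to stain for the protein of interest and count the cells that respond.

Your fluorophore, however, is part of the kinase, and the blot shows that the fusion is intact. The cytometer has therefore already measured the protein itself, cell by cell, in the dishes you blotted. One narrow peak moving as a whole means that the population responded together, so the average is a reasonable value for a typical cell.

Check that the bands are within the linear range, normalize them to your loading control, and calculate the induced-to-uninduced ratio for each replicate. Then multiply the model's baseline amount of fusion protein by six and run it.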